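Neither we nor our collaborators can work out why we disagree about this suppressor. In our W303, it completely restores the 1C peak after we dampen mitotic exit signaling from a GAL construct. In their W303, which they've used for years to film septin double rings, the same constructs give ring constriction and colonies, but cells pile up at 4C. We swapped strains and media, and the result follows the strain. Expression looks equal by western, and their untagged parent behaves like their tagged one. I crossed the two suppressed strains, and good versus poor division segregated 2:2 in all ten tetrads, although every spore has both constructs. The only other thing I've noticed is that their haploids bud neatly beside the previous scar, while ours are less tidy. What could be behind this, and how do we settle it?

The likely culprit is BUD4. Standard W303 carries a bud4 frameshift that disrupts axial budding and destabilizes septin double rings, so it is often repaired for imaging. Your collaborators' tidy budding and filmable rings suggest a functional copy, and 2:2 segregation fits one locus. With exit signaling dampened, a suppressor can restore septin clearance and growth with either allele, yet timely division only with the truncation. The mechanism is unknown.

Stain your existing tetrads with calcofluor, after growth without galactose, and score bud scars blind. I expect the poor dividers to bud axially. Sequence BUD4 in both parents and a few tetrads, then establish causation by putting your frameshift into their strain and repairing it in yours. Their 1C peak should return, and yours should accumulate 4C cells. Do not substitute a deletion, which can clear septins by itself where the truncation leaves them blocked. Include controls lacking the suppressor to confirm the block with each allele.

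Also treat fixed 4C cells with Zymolyase. If they fall apart, cytokinesis finished and separation failed. If they stay joined, cytokinesis is probably incomplete despite ring constriction. Either defect can be leaky enough to allow colonies.

Should BUD4 not track with division, check SSD1, then sequence pools of your 20 good and 20 poor spores. If it does, you are both right, and the dependence on Bud4 belongs in your paper, with septin clearance, constriction, division and growth reported separately for each allele.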